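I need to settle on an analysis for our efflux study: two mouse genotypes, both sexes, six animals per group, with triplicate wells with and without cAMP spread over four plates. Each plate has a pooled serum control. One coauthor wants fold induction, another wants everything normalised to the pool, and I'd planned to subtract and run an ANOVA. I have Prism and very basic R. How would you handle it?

I'd keep your plan of subtraction and ANOVA. Fold induction depends heavily on the basal value, so it can differ between groups even when ABCA1-dependent efflux is identical.

1. Subtract the matching no-acceptor blanks and average the triplicates. Each mouse then has a basal value, a stimulated value and their difference. Keep any negative differences. Your n is six per group.

2. Choose one primary outcome, the difference if your question is about ABCA1, and report the other two alongside it. With apoB-depleted mouse serum on J774s, most efflux bypasses ABCA1, so the difference may be only about one percentage point. Check it against your well scatter, since noise could hide a real genotype effect.

3. If the groups are spread across plates, include plate as a block. With one row per mouse, run fit <- lm(delta ~ genotype * sex + factor(plate), data = d), then drop1(fit, test = "F") to test the interaction. Without good evidence of one, refit with genotype + sex + factor(plate) and use summary() and confint() for the genotype effect.

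4. Check the residuals, plot every mouse and report effects in percentage points with 95% confidence intervals. Six per group will only detect a large interaction.

Use the pool for quality control, and give your coauthors pool-normalised totals and fold induction in the supplement. Don't divide by the pool's cAMP increment, which may be close to zero.

If groups are evenly balanced and plates agree closely, Prism's two-way ANOVA is fine. If each group had its own plate, pool normalisation is only a partial rescue, and I'd rerun with the groups mixed.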